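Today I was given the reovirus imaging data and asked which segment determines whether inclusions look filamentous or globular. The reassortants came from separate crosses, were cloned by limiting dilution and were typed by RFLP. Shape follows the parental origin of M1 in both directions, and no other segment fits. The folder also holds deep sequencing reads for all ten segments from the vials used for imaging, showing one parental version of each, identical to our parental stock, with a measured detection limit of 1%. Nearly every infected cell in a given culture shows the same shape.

Most people would line up inclusion shape against segment origin and pick the segment that matches throughout. Before doing that, I should ask whether the genotype table describes what actually went onto the cells.

It can fail to do so when dilution cloning and digests are its only support. A well may receive several particles, a faint band may conceal the other parent's segment, and mutations outside the restriction sites go unseen. The trait could then be credited to the wrong segment.

Here, though, the reads come from the very vials that were imaged and cover every segment. They show neither a second parental version nor changes from our parents. Something present below 1% could not account for the shape seen in nearly every infected cell. Another round of plaque purification would therefore answer no open question.

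I will make the ordinary comparison, with one row per reassortant, ten columns for segment origin and one for shape. I will report that inclusion shape maps to M1 in these crosses and cite the existing reads in the methods.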